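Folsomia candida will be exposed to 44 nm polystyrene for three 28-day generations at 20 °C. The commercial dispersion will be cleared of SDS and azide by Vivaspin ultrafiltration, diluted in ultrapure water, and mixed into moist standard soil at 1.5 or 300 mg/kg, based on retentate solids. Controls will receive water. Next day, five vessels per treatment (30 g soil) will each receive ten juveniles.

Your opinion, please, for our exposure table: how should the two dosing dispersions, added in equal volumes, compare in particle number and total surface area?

Converting mass to particle number and area assumes that both dispersions contain the same separate spheres. Centrifugal ultrafiltration was developed for soluble macromolecules and relies on the retained material redispersing after concentration at the membrane. Polystyrene is hydrophobic, so removing SDS could conceivably cause clumping, particularly in the stronger dispersion.

However, commercial latex generally also carries fixed surface charges, commonly initiator-derived sulfate groups, which washing does not remove. Ultrapure water keeps their repulsion long-ranged, and even the high dose is only roughly 0.3% solids if delivered in 3 mL per vessel. Substantial aggregation is therefore unlikely. Any clusters formed on the membrane would enter both dilutions proportionally, and membrane losses are covered by dosing on retentate solids.

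For 44 nm spheres of density 1.05 g/cm³, each particle weighs about 4.7 × 10⁻¹⁷ g, giving roughly 2.1 × 10¹³ particles and 0.13 m² per milligram. Taking the 30 g as dry soil, vessels receive 0.045 or 9 mg.

The high-dose dispersion should thus contain 200 times the particle number and total surface area, at essentially the same particle size. Per vessel, that is approximately 9.6 × 10¹¹ particles and 0.0058 m² at the low dose, against 1.9 × 10¹⁴ and 1.2 m² at the high dose. These should be tabulated as nominal values at addition to soil.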